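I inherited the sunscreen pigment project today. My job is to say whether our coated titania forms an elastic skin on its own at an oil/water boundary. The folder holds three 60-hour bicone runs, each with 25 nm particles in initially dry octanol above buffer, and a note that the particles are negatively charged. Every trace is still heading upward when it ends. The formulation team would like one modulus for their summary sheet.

A bicone trace grows whenever material at the interface resists shear, whether it is attached or merely lying there. My titania could be repelled by a negative interface yet land on it, because dissolved water may let it aggregate. A single-particle Stokes estimate would miss that.

My instinct is to presaturate the octanol, but that would only deliver the water earlier. A surviving rise would prove nothing.

Since this mechanism rests on indirect evidence from silica, I need titania's own timescale. I'll watch haze and supernatant concentration for 60 hours in dry, partly wet and saturated oil, and dry oil over buffer. The vessels must share the cell's material and oil depth, as plastic tubes can hide settling. Mass lost per volume, Δc, gives roughly ΔcH/(0.6ρd) monolayers for depth H, particle density ρ and diameter d. If moisture drives losses, I'll keep only the data from before appreciable buildup.

I also need pendant drop tensions against a blank at several pH values. Unchanged tension wouldn't exclude sparse adsorption, but with haze and these traces, my summary would say "probable sedimentation."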